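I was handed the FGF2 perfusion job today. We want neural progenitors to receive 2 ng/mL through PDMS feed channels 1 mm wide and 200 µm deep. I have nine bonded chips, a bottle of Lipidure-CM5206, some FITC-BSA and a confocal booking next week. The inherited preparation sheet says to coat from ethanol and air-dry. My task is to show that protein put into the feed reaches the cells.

I can see why someone picked ethanol, since it barely swells PDMS. But swelling is probably what locks this polymer in, and without it my walls could bind protein as though I had never coated them.

I'll therefore make 0.5 wt% in the hood, using 71 mg in 1 mL ethanol plus 9 mL chloroform. Using glass and PTFE, I'll test a quick fill on a spare, then treat only the feeds, because the progenitors need to attach. I'll wait for shape and weight to settle before sterilising and rinsing. The blocking should tolerate both heat and ethanol washes.

The evidence is slim, so I want untreated and ethanol-only controls alongside. Each channel gets medium with 0.2 mg/mL FITC-BSA at 5 µL/min for three hours, a water rinse and identical imaging. After subtracting background from both, I'll divide coated intensity by untreated intensity. I expect only the chloroform version to look clearly darker.

Albumin cannot vouch for FGF2, so I'll also measure its outlet recovery at 2 ng/mL.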